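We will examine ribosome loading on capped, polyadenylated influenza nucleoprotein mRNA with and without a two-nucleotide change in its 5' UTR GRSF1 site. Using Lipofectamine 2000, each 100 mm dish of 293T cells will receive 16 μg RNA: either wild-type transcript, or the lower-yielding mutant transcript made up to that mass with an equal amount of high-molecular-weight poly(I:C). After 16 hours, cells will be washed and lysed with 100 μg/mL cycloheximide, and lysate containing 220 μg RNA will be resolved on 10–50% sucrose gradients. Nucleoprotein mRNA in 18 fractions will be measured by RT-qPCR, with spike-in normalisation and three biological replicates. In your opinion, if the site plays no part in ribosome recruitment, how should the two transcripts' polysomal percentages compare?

A sucrose gradient separates mRNAs by how many ribosomes they carry. That number depends on both the transcript's own sequence and the cell's overall capacity to initiate translation, so the comparison isolates the GRSF1 site only if both sets of cells are in a similar state.

Ordinarily, a two-nucleotide change would hardly alter that state. Here, however, the mutant dishes also receive about 8 μg of long double-stranded RNA, delivered into the cytoplasm. Poly(I:C) activates PKR, which phosphorylates eIF2α and suppresses initiation, and it can also trigger RNA cleavage through OAS and RNase L. Although 293T cells have little TLR3, they do express PKR, and 16 hours is ample time for a response. Any double-stranded by-products in the wild-type transcript should be far less abundant.

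The mutant should therefore show a lower polysomal percentage even if the site plays no part, with its signal shifted towards free and monosomal fractions. The size of the shift cannot be predicted, but it would mimic a recruitment defect. Spike-ins and equal gradient loading cannot correct this, and all three replicates would share the bias.

Omit the poly(I:C) and transfect equal amounts of identically purified transcripts, either by making more mutant or by using 8 μg of each with matched lipid. Check that the A254 profiles and the distribution of an endogenous mRNA such as ACTB agree between groups. Under those conditions, an irrelevant site should give similar percentages.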